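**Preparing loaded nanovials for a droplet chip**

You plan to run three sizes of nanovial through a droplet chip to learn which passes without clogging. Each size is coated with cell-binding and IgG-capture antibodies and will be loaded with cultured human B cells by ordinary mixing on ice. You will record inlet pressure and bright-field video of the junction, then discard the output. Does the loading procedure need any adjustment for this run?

Capture antibody binds IgG no matter which cell released it, and during bulk loading every nanovial sits in the same liquid. This is the likely reason why, with cultured human B cells, nanovials containing IgM-positive cells develop false IgG signal even when kept cold. It matters whenever IgG on a nanovial is taken as evidence of what its cell secreted. Those experiments call for soluble anti-IgG in the cell suspension ahead of loading, followed by a rinse before warming.

**Does that apply to this run?** Your measurements are pressure and video of particles moving through a channel. Nothing is stained for IgG, and no secretion is read afterwards. The nanovials are just carrying cells, so the origin of any antibody on their coating has no bearing on which size you choose.

**What should you do?** Leave the blocker out and mix the cells and nanovials on ice in the normal way. Rinse off the free cells, run each size under matching conditions, and select one that passes through without clogging.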